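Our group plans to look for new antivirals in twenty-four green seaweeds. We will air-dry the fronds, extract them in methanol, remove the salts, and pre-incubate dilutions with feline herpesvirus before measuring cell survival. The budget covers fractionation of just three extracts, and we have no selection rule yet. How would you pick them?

You will be choosing among crude mixtures with a good deal of chemistry in common, using a readout that cannot tell which component is working. In that position, one very active substance present throughout can push samples to the top while being too scarce to attract notice.

Green seaweeds contain chlorophyll a, as leaves do, and drying and extraction may convert some to pheophorbide A. Your virus is enveloped, which makes it a plausible target. Picking on protection alone could spend all three places on rediscovering that compound.

In leaf extracts, tens of nanograms per millilitre can produce the whole antiviral effect, even when incubation is dark. Reports are mixed even there, and for your seaweeds and virus it is only a suspicion. To settle it, titrate pure pheophorbide A in three independent runs under your own assay conditions, and quantify it in each extract by HPLC at 650 nm against a standard.

If it is inactive at the concentrations present, rank by protection. Otherwise, use the curve to predict what each extract's pigment should achieve alone, diluting until that prediction is clearly below 100%. Don't reject extracts just for containing it, as the best may do so too. Keep those that give over 80% protection without harming virus-free cells, and fractionate the three that beat their predictions by the widest significant margins.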